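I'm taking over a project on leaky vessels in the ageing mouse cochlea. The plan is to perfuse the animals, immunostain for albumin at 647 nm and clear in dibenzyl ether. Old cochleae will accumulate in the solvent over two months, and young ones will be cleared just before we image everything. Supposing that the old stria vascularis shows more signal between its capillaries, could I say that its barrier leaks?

The groups will have different handling histories, yet I'd be assuming that they share a background. Whenever other material contributes at the measured wavelength, a difference in that material looks like a difference in the target. I remember that mutant bacterial spores with almost no dipicolinic acid can give a healthy ultraviolet reading, because unidentified substances absorb in its place.

For me, the substitute would be light from the stria itself. Cochleae kept in dibenzyl ether beyond one to two weeks develop nonspecific strial fluorescence at 647 and especially 790 nm. The mechanism is unknown and the timing rests on limited observations, but only my old group would wait that long. I could report leakage from perfectly sound vessels, and a stable dye would be no protection.

So I couldn't make the claim. I'll arrange for old and young animals to be ready together, begin dehydration about three days before each booking and finish imaging within a week. Both ages need controls without primary antibody on that schedule, since ageing could alter background too. I'll incubate without rocking throughout, because agitation can rupture the organ of Corti.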